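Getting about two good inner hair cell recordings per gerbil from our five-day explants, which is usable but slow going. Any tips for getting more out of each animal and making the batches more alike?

Two good recordings per animal at five days is respectable, so I would aim for more usable pieces and less waiting at the rig.

- Use both ears, keeping the second in cold dissection medium, and cut each cochlea into two or three pieces on separate coverslips. One failed approach then costs only one piece.
- Standardise age to within a day or two, and compare the same cochlear position, because gerbil inner hair cell properties vary along the coil.
- Keep the dissector, coating, medium lot and feeding schedule constant. Fill spare wells with water to limit evaporation, and omit streptomycin, which blocks transduction.
- Screen the day before and discard swollen or detached pieces. Take out one coverslip at a time, for about an hour.
- Expose several neighbouring cells with a wide cleaning pipette, then work along the row with fresh 2 to 4 megohm electrodes.
- Stagger dissections so that each recording day has five-day tissue. Timing matters in post-hearing explants, which lose fast BK current by about then because millimolar calcium closes most resting transducer channels. If you need BK, record earlier or try 40 µM free calcium (roughly 2.2 mM HEDTA, checked for your medium).

Log where attempts fail for a few batches, since poor survival calls for gentler dissection and poor seals for better cleaning. Include occasional fresh controls, as currents can drift in culture. Finally, split treatments within each animal and analyse by animal, which often saves more gerbils than extra cells would.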